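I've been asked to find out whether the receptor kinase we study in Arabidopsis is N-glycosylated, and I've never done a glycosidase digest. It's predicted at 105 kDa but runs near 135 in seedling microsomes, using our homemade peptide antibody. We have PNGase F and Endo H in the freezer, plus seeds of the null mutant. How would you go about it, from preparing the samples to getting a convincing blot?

I'd run both enzymes side by side, bearing in mind that plant complex glycans usually carry core α1,3-fucose and resist both. An unchanged band therefore wouldn't rule out glycosylation.

1. Prepare microsomes from about 1 g each of wild-type and null seedlings in cold sucrose buffer with protease inhibitors. Clear at 10,000 g, then pellet at 100,000 g for an hour.
2. Denature 20–30 µg per reaction in 0.5% SDS and 40 mM DTT at 65°C for ten minutes, since boiling can aggregate receptors.
3. Set up mock, Endo H and PNGase F reactions in their supplied buffers, adding 1% NP-40 for PNGase F because SDS inhibits it. Use 1 µl enzyme per 20 µl for 1–2 hours at 37°C. Check both enzymes on RNase B by Coomassie.
4. Blot from a long 7.5% gel run, including mock and digested null samples.

A downward shift of a band absent from the null is convincing, even if it stops short of 105 kDa. Endo H sensitivity indicates high-mannose or hybrid glycans, which plant receptors can retain at the cell surface.

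If little shifts, repeat in a cgl1 or fut11 fut12 background, where PNGase F works. More quickly, treat seedlings with 5–10 µg/ml tunicamycin overnight and look for a smaller band, although the unglycosylated receptor may be degraded.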